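Can a signal grow when its source has not? Biologists gauge a replication origin, where DNA copying begins, by measuring new strands at one nearby site. Deleting intervening DNA moves that site higher on the peak of signal, so the origin looks stronger. Any reading taken along a gradient reflects where it was taken, as well as the quantity of interest.

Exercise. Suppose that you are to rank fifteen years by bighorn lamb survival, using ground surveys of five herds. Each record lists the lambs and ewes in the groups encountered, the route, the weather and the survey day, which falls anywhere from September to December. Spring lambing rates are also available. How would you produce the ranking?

Solution. These records catch an incomplete sample at varying points in a season. If the kinds of individual encountered change along the way, timing will masquerade as a difference between years. Survey day matches the measured site, and survival matches origin strength. Should mothers grow more conspicuous, years surveyed late would rank too high. Unlike DNA, a past year cannot be remeasured, so the matching must be statistical.

Do not assume that late surveys can only understate success. Caribou calf:cow ratios can rise over autumn in spite of mortality, possibly because mothers join visible groups last. Whether bighorn do likewise must be estimated from their own records.

Fit ratio = intercept + b × day + c × year, with a random intercept for herd, treating growth and decline periods separately. Check that day and year are separable. Subtract b × (survey day − reference day) from each ratio, using a mid-autumn reference, and divide by the spring lambing rate. Repeat at both confidence limits of b, even if it is nonsignificant, include sampling error, and leave years unranked where their order changes.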